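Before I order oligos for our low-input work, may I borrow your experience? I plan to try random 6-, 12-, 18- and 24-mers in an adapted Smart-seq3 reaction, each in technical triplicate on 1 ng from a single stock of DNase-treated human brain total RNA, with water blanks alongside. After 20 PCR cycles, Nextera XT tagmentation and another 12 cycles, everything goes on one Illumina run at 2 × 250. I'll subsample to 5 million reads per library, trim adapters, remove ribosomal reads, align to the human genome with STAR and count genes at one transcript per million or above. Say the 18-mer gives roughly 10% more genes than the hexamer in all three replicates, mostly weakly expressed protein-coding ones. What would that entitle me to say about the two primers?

The extra genes are mostly weakly expressed, where a few reads decide whether a gene counts, so my first thought is whether the longer primer could be creating false detections. An 18-mer can anneal imperfectly and leave mismatched bases at the end of the cDNA. To explain your result, though, those bases would have to send reads to roughly a thousand wrong genes, assuming you detect ten thousand or more overall.

That is hard to see with this design. The primer contributes at most 18 bases to inserts typically a hundred to several hundred bases long, STAR can soft-clip a mismatched end, and many tagmented fragments won't contain the priming site at all. The rest of the read determines where it maps. Ordinary confusion between paralogues applies to both primers, the shared RNA stock is DNase-treated, and your blanks cover reagent contamination. Weakly expressed genes are also exactly where a real improvement should appear, since either primer will find the abundant ones. With clean blanks, I would take the gain as real transcripts.

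So you could say that, in this protocol with 1 ng of human brain RNA, the 18-mer detects about 10% more genes at one TPM or above than the hexamer from 5 million raw reads, consistently across three technical replicates. That measures the primer's overall yield for the same sequencing effort, whether it comes from capturing more transcripts or spending fewer reads on ribosomal RNA, and your filtering logs will help you tell which. The triplicates establish repeatability on this stock, so keep the claim to this material, input and set of reaction conditions.

I'd order the four lengths as planned and report each replicate's count. If the result comes out as you describe, choose the 18-mer over the hexamer for your low-input work.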